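Seeing embryonic neurons scattered evenly across stripes of a guidance protein, you might decide that they cannot sense it, especially when their neighbours avoid the same stripes. Yet on a coating five times stronger, they accumulate. The standard amount probably generates too little signal to stop them migrating.

Brain anatomists face a similar temptation. They use a heavily diluted vector to trigger fluorescence in scattered neurons, and a recipe for the hippocampus can leave the cerebellum's Purkinje cells unlit, probably because they are harder to trigger. A richer mixture labels them. Each time, a setting that suits one subject misses another's real response.

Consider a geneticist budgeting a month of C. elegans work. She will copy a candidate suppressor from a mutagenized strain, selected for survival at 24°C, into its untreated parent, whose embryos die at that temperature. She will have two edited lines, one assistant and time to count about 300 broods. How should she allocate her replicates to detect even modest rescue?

Her 24°C resembles the standard coating or dilution: it is proven only for the original strain, which may survive with help from additional mutations. The edited worms are the second population, possibly improved but still short of what hatching requires. If both they and the parent sit near zero, spending all 300 broods there could simply make her confident in a mistaken rejection.

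Where the neuroscientists add reagent, she should remove a little heat. A real suppressor can be nearly invisible at the screening temperature and plain half a degree below, although no offset is universal.

She could spend 60 broods on the parent, descending by 0.5°C to locate its first survivors. If those appear at 23°C, she should settle on 24, 23.5 and 23°C in advance. The remaining 240 broods allow twenty mothers each from the parent, original strain and both edited lines at every temperature. She should run them side by side, compare hatched fractions within each temperature and report all three.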